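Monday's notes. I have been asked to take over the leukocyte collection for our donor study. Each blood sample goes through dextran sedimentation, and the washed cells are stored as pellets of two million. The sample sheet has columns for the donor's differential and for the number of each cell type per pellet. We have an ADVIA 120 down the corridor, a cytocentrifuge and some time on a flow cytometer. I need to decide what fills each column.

One analyser run on the final suspension looks sufficient, but this machine identifies neutrophils by myeloperoxidase, and isolation makes them release some. The paler ones will be called monocytes. If I had 60% neutrophils and 6% monocytes, misreading just a tenth of the neutrophils would double my monocytes. The real error rate is not established, so I cannot apply a correction.

I will therefore fill the donor columns from whole blood, before adding anything. After a gentle, consistently timed isolation, I will take only the total count from the analyser, using the baso channel, which reads nuclei and is unaffected. At five million cells per mL, each pellet would need 0.4 mL.

For composition, I will use flow cytometry with lineage markers, multiply each fraction by two million and record the method. A stained cytospin would also work, although 400 cells gives a 6% fraction only to about ±2.3 percentage points.

Whole-blood fractions would be cheaper, but they assume equal recovery. I will rely on them only if they agree adequately with flow results from my first donors.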